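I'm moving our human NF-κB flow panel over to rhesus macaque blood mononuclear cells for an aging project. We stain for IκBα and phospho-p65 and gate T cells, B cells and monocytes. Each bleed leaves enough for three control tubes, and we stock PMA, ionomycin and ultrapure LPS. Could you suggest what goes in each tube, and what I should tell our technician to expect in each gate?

Most people would reach for PMA plus ionomycin, expecting PMA by itself to leave many T cells unresponsive. That expectation comes from cytokine assays. Your readout is much earlier, and protein kinase C can drive IκB kinase without an added calcium signal. In human cells, PMA alone activates essentially every T cell and B cell.

Make your three tubes vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. Incubate for 30 minutes at 37°C, then fix, permeabilize with methanol and stain. Compare each lineage with its own vehicle sample.

Tell your technician to look for the entire T and B cell peaks losing IκBα and gaining phospho-p65 with PMA. Monocytes will probably move little, so their positive control is LPS, which should leave lymphocytes at baseline.

These predictions rest on limited human evidence, so pilot them in macaque cells and confirm that your clones cross-react and tolerate methanol. If many T cells stay IκBα-high, examine the PMA stock, bath temperature and fixation before adding ionomycin.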